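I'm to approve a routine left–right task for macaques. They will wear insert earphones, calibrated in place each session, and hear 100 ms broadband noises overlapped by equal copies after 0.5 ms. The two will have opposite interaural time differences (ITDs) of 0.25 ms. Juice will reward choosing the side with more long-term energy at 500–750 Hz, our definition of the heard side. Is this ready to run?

Uneven earphone seating is the obvious worry, but calibration in place covers that.

I'm less comfortable with letting one averaged band define a whole percept. Where a cue swings back and forth across a range, any small window can look decisive while the total says little. Averaging over time can also erase information that an observer picks up by favoring particular moments.

Here the window contains an interference notch in the lead-side ear, so the reward always goes to the lagging side. Near 1.3 kHz, though, the lead-side ear is the stronger one. If the monkeys hear the lead, we would withhold juice for honest reports, and might train them to reverse their answers.

In humans, the lag prevails when level differences agree across frequency, which happens with the delay equal to the ITD. At our delay they alternate, and the lead prevails despite the 500–750 Hz band. Even the overlap favors the lead, although its long-term phase is neutral. Probably listeners give extra weight to rising envelopes within each band, when momentary ITDs tend to point that way. For macaques I can only suspect the same.

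I'll hold approval until we have a pilot. We'll train on single noises, then slip in occasional pairs at delays of 0.25 and 0.5 ms, rewarded whichever side is chosen. If the monkeys resemble us, their choices should move from lag to lead between the two. Those choices will set the reward table.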